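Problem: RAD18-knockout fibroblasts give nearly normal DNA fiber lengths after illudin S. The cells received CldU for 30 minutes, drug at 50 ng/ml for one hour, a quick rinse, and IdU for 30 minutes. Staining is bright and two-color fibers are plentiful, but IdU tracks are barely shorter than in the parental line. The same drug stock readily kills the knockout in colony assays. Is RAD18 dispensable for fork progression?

The IdU probably went in too early. Illudin S needs activation, and its effect on replication keeps developing for hours after washout.

Repeat with CldU before treatment, but after washing out the drug, leave the cells for three hours without drug or label before adding IdU. Allowing this lag matters more than keeping the colors joined. Measure the tracks separately and divide median IdU length by median CldU length. Vehicle controls given the same wait should be near one. Three hours is only a working interval, so check it against gaps of zero and one hour in your line.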